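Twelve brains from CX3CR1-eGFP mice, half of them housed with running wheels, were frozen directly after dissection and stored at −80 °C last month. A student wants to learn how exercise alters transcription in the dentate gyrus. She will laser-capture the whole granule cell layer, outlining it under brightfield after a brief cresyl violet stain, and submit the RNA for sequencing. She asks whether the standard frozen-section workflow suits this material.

A hasty assessment would reject these brains on seeing "eGFP" beside "frozen directly", and would waste good tissue. The right preparation follows from how the target is recognized.

When cells are picked by native fluorescence, soluble eGFP has to remain visible after freezing, ethanol and xylene. Plain frozen tissue usually gives a weak signal, and fixation harms RNA. That is when the unfixed brain needs perfusion with 20% sucrose and a night in 30% sucrose before freezing.

Here, the outline comes from cresyl violet under brightfield. The dye binds nucleic acids, so the tightly packed granule cells form a dark band whatever happens to the reporter. The data therefore depend on recognizable anatomy and intact RNA, both of which direct freezing provides.

She should proceed as usual. Cut cryosections, keep them frozen until staining, and move them straight into 70% ethanol. Stain briefly with RNase-free reagents, dehydrate through graded ethanol and xylene, and dry thoroughly. Capture the layer promptly, lyse it, and check RNA integrity in the remaining tissue before making libraries.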